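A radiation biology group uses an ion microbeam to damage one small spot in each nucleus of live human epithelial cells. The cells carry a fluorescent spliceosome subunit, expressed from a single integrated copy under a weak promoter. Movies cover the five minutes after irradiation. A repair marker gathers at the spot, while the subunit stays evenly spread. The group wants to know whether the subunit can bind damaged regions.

Consider what brightens a spot. Let P be total tagged protein concentration, f its free fraction, S the concentration of damage sites and K their association constant. Before saturation, bound protein is roughly SKfP. Dividing by the starting signal P gives enrichment ≈ SKf.

A flat trace therefore cannot separate poor binding from small f. Whatever beam causes the damage, molecules occupied in splicing can hardly relocate within minutes.

To separate these explanations, raise f:

1. Express about two to four times more protein, recording brightness before irradiation.
2. Separately, give the original line vehicle, 50 μM DRB to inhibit transcription, or 100 nM spliceostatin A to inhibit splicing, for one hour.
3. At equal ion dose, calculate background-subtracted R = (spot after/spot before)/(nucleus after/nucleus before). Compare with undamaged regions and the tag alone.
4. Photobleach unirradiated nuclei, where release should speed recovery.

If extra protein and both drugs lift R above one, availability plausibly limited the signal. This model rests on one protein in one cell type, so the bleaching check matters. An induced spot does not establish normal endogenous accumulation.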